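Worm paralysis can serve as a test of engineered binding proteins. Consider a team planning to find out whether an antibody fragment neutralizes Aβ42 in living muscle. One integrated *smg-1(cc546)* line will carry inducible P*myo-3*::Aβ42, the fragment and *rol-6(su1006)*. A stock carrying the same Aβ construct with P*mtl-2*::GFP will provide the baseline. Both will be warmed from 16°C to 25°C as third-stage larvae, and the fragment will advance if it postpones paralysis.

An inert fragment could pass this test. Roller strains paralyze later than intestinal GFP strains with the same Aβ construct, although this knowledge rests on anecdote and the cause is unsettled. The proposed design would credit that delay to the fragment.

Since the test line has yet to be built, the main correction is cheap: mark it with P*mtl-2*::GFP, like the baseline stock. Assay the two together and require a difference that survives repetition.

A shared marker does not ensure equal expression, because separately integrated arrays differ in copy number and insertion site. Collect worms 24 hours after warming, load 20 μg of protein per lane and immunoblot with 6E10. Sum each whole lane and normalize to total protein. Unequal signals leave the comparison confounded. Similar signals argue against an expression difference at that hour, though slower induction remains possible.

Finally, repeat the comparison in an independent pair in which both lines are Rollers. Advance the fragment if it postpones paralysis in both pairs at comparable Aβ levels.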